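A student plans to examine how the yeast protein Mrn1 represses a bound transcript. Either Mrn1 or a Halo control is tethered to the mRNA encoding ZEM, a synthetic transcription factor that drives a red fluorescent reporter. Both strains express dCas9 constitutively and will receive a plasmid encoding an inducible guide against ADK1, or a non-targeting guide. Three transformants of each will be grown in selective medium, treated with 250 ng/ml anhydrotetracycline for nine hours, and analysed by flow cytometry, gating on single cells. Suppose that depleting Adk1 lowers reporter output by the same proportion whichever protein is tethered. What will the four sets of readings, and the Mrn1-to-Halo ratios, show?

Let's call the Halo reading with the non-targeting guide H, the fraction left by Mrn1 repression r, and the fraction left by Adk1 depletion d. We then need to see whether any handling step breaks that multiplication.

Anhydrotetracycline induces the guide, but it is also weakly fluorescent. At 250 ng/ml it should contribute little under the usual yellow-green excitation for red proteins, and all four groups receive it. Selection and dCas9 burden are likewise shared, while Halo is not fluorescent without a ligand. ZEM is normally activated by β-estradiol, so we take its usual, equal supply as part of obtaining the stated reporter output.

The cells themselves add background fluorescence, which matters only if the dimmest group approaches it. For illustration, true signals of 100 and 25 with a background of 2 give a ratio of 0.26. Halving both signals gives 0.28. That is a small shift, which subtracting a reporter-free control removes.

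Adk1 depletion can also slow growth, and some reporter made before induction will remain at nine hours. Those effects influence d, but we have been given that the proportional fall is the same in both strains.

We therefore expect H for Halo with the control guide, rH for Mrn1 with the control guide, dH for Halo with the ADK1 guide, and rdH, the lowest, for Mrn1 with the ADK1 guide. The Mrn1-to-Halo ratio will be about r with either guide. Adk1 depletion dims both strains, with no sign that Mrn1 needs it to repress.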